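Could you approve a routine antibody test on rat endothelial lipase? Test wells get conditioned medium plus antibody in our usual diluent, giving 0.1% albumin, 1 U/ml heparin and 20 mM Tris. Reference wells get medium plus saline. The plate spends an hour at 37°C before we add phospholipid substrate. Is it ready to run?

Your enzyme faces a long wait in two different solutions. Molecules can transform while they stand, at rates that depend on their surroundings. Even a normally stable trifluoromethyl group can turn into an acid during slow crystallisation from wet solvent. If your diluent speeds the loss of active lipase, a useless antibody will look neutralising.

Heparin is the ingredient I'd suspect. At your dose and temperature, soluble human endothelial lipase loses half its activity in about 15 minutes instead of 25. We don't know why, or whether rat enzyme follows suit. First compare diluent with and without heparin at 0, 5, 10, 20, 30 and 60 minutes, and choose an incubation that leaves activity well above background. Then give the reference wells complete diluent, heparin included, for exactly as long as the test wells.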